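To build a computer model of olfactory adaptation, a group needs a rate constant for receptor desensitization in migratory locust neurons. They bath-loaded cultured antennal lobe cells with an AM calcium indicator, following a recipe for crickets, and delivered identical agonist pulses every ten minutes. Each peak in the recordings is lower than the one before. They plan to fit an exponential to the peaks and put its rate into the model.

Peak height is proportional to responsiveness multiplied by cytosolic dye. If these decay exponentially at rates a and b, peaks follow exp[−(a + b)t], so the fit yields a + b. Cultured locust neurons rapidly compartmentalize and extrude several common AM indicators, so b, although unmeasured, could dominate.

Isolating a therefore requires making b negligible. Record again with Cal-520 AM, loaded at 8 µM for 90 minutes at 30 °C. Bypass the receptors with 5 µM calcimycin, early and late in separate dishes. Fit only if both responses are large and comparable.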